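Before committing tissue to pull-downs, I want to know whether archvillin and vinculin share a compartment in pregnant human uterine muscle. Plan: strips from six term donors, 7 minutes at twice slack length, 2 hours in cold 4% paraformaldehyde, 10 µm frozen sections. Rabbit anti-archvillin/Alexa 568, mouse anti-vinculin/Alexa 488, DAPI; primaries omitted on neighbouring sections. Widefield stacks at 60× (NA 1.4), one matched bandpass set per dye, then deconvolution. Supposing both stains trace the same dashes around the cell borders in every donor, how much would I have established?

In smooth muscle, vinculin sits in membrane dense plaques, which alternate with caveolar regions and appear as dashes around the cell border. Fixation preserves the proteins' positions after the stretch. Some soluble protein may be lost during sectioning and washing, making the anchored pool more prominent, but that would not place archvillin in plaques where it was absent.

At staining, the rabbit and mouse primaries allow separate detection with ordinary cross-adsorbed secondaries. Nonspecific secondary binding or autofluorescence from collagen and elastin could outline cells in both channels, but either would also appear in the neighbouring sections without primaries. If those are dark at the same exposure, neither explains the dashes.

At imaging, bright vinculin fluorescence could leak into the archvillin channel, which omitting both primaries would not reveal. However, each dye has its own excitation and emission filters. Alexa 488 is barely excited through a 568 set, and Alexa 568 emits almost nothing in the green band. Leakage should be roughly a percent or less, so one stain would have to be vastly brighter than the other to produce a convincing copy. That is unlikely with two clear signals, and a single-stained section would readily confirm it.

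The final image has a resolution of roughly 200 to 250 nm laterally and 500 to 700 nm axially, with a modest gain from deconvolution. This can distinguish plaques from the gaps between them, so matching dashes mean more than a shared cell outline. It cannot show molecular contact.

The result would establish that archvillin and vinculin staining share a compartment, the peripheral dense plaques, at light-microscope resolution in stretched term myometrium across six donors. It would not show binding, or that stretch caused the arrangement. It answers the question posed and is a sound basis for committing tissue to pull-downs.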